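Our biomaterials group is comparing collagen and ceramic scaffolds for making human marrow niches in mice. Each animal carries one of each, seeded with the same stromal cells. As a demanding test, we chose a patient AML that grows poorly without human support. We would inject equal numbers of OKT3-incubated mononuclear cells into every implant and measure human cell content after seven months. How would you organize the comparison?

I would give each animal one intravenous dose and let both implants recruit from it. Injecting the scaffolds equalizes the input, but it can also defeat your only T-cell control. Lymphocytes placed in a niche may persist despite OKT3, and a sluggish leukemia seems less able to outcompete them. You risk ending early with graft-versus-host disease and ranking materials by their T-cell content. Established ossicles generally acquire AML about as well from the circulation, without irradiation.

Let the implants mature for 4–8 weeks. Add 1 µg OKT3 per million cells, wait 15–30 minutes, and inject 0.4–1.0 million cells without a wash. Include implant-free controls. Monitor welfare throughout and blood monthly, then analyze each implant separately, counting human myeloid cells and CD3-positive cells independently.

This readout combines homing and growth. To isolate growth through local injection, first deplete T cells physically.

These recommendations have a narrow basis, reports from other laboratories are mixed, and your materials may behave differently. Run a small pilot with this same AML to check colonization and T-cell control.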